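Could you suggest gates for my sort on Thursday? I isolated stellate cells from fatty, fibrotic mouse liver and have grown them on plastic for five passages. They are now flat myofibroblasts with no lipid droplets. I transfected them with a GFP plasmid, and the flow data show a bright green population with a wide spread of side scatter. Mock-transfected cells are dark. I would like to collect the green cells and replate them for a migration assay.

Use an ordinary GFP sort. Green stellate cells need a special side-scatter ceiling when they are freshly isolated, hypertrophied cells identified by their retinoid droplets. In those preparations, the most granular events mostly emerge opaque and without distinct droplets. Your cultured cells have no droplets, and their green signal comes from GFP, so that reason for keeping only a medium band is absent.

Prepare a filtered single-cell suspension and use a 100 µm nozzle at low pressure. Draw the usual forward- and side-scatter gate around the whole cell population, leaving out debris. Remove doublets, and exclude dead cells with a viability dye that is spectrally separate from GFP.

Run the mock-transfected sample first and set the green threshold above its background, using 488 nm excitation. Then collect the live, single, GFP-positive cells across their normal scatter range into complete medium. Trimming that range would cost you usable cells.

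Rerun a small aliquot to check purity, count the recovered cells, and let them attach and recover before starting the migration assay.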